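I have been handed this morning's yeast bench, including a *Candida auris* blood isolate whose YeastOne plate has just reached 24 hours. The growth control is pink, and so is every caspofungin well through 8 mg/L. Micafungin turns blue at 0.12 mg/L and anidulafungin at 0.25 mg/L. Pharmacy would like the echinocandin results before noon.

I can't call this resistant from color, because wild-type cells can turn the entire caspofungin row pink even while inhibited. I'll put the plate over a magnifying mirror and record the lowest concentration with roughly half the control's growth, whatever its color, noting this off-label endpoint. Only if no well shows that drop will I write above 8 mg/L. Micafungin and anidulafungin remain color readings. Either one above 0.25 mg/L would make me suspect an *FKS1* mutation and request sequencing. Neither is, which favors wild type.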